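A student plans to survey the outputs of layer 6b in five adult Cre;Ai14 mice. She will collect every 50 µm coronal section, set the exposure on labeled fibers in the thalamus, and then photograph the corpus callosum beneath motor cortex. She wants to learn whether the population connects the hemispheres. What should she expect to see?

The usual fear is that a small tract will fall between sampled sections, but she is keeping them all. More troubling is that a sensitivity adequate for the strongest target will decide whether another exists. Targets differ in how much input they need, so a difference of degree can look absolute. In proteasome assays, an inhibitor dose calibrated on a sensitive subtype only partly blocks a less sensitive one, whose contribution is then undercounted.

Here the thalamic projection is the sensitive reference. She should expect it to be bright and the callosum to look empty, even though some layer 6b axons cross. The reporter probably labels thin or scattered fibers too faintly, and she would miss a real connection.

One visible tract is therefore no sensitivity control for an empty one. She should inject one motor cortex with a strong Cre-dependent label, starting with 200 nL of AAV2-CAG-Flex-ArchT-GFP and including large injections. After three to four weeks, she should verify that green cell bodies are reporter-positive and restricted to layer 6b on that side, then follow serial sections through both the callosum and the opposite motor cortex.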